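It is easy to dismiss yeast's ADH2 promoter as feeble when it gives little expression in minimal-medium cultures that have exhausted their glucose and turned to ethanol. Yet it is strong in cells raised on ethanol. Running out of glucose possibly leaves little capacity for making protein.

Rat visceral fat can be misjudged too. Angiotensin II lowers expression of a fat-processing enzyme in cultured tissue from fed donors at midday, but not from fasted ones, probably because a signalling protein is scarce. Each apparent inability depends on prior circumstances.

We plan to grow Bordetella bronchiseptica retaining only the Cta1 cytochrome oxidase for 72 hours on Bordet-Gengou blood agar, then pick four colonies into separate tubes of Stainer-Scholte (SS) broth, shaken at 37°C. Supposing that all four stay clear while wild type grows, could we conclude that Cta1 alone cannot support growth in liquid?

All four tubes would share one route into the test, and a state acquired along the way can pass for a permanent limitation.

- **The preceding condition** is glucose exhaustion, fasting or, here, blood agar.
- **The missing response** is expression, hormone sensitivity or growth.
- **The wrongly blamed component** is the promoter, the hormone or Cta1.

The conclusion would be false. Although nobody knows why, this mutant fails in SS broth straight from blood agar, but grows much like wild type after passage on SS agar.

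Restreak both strains on SS agar with the broth's supplement, allowing roughly two to three days at 37°C. Then inoculate broth at equal density from each kind of plate. Growth only from SS agar points to culture history, and only failure from both would suggest a real defect in that broth.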